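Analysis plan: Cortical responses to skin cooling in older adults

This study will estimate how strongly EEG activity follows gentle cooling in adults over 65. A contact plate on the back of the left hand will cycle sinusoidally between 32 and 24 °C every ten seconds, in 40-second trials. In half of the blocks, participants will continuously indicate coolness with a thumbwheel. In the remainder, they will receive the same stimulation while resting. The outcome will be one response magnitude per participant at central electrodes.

Harmonics will not be summed automatically, because ongoing rating can produce them while scarcely altering the fundamental. After recurring transients have been removed identically from all blocks, the outcome will be L(0.1) − [L(0.075) + L(0.125)]/2, where L is log power averaged over trials.

Because the rating effect is not established for cooling, thumbwheel and resting blocks will be compared at each frequency. A harmonic will qualify only if present in resting blocks, which will supply its estimate. An unreliable fundamental will be reported as such, with no harmonic substituted.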